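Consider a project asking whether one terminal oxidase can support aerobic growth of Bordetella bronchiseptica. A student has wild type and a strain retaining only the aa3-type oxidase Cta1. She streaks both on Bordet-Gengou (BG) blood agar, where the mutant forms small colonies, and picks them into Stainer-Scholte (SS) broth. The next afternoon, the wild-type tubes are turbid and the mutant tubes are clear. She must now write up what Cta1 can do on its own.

Picking straight from BG into broth is customary because it minimizes passages, but here it makes a sufficient oxidase look insufficient. The cells must go from undefined to defined nutrients and from solid to liquid at once. Given a passage on SS agar, which separates these changes, the Cta1-only strain grows in broth at roughly the wild-type rate. The student should therefore repeat the experiment as follows.

1. Prepare SS plates with the same supplement as the broth, starting with about 1.5% agar.
2. Streak the frozen mutant on BG and allow 72 hours at 37°C. Start wild type a day later, and check hemolysis.
3. **Restreak typical colonies of both strains once on SS agar.** This is the decisive step, and including wild type keeps their histories matched. Incubate at 37°C and inspect daily, provisionally allowing two to three days.
4. Start at least three SS broth cultures per strain, each from a single SS agar colony, and shake at 37°C.
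5. Dilute the starters to an OD600 of 0.1, roughly 3.5 × 10^8 CFU/mL.
6. Follow OD600 and viable counts. Count on SS agar where possible, or allow 72 hours on BG.

In ambient air, stationary phase arrives at about 12 to 18 hours. Counts matter especially after about 30 hours, when viability declines with little change in turbidity. That decline is slower in the Cta1-only strain than in wild type.

Why the passage helps is unknown, and the evidence is qualitative and confined to one mutant background. To check it, inoculate broth at equal density from both agars, alongside wild type. Growth only from SS agar implicates culture history, whereas failure from both suggests a real defect in that broth. Recovery need not involve a suppressor mutation, and sequencing the recovered culture against its parent checks for one.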